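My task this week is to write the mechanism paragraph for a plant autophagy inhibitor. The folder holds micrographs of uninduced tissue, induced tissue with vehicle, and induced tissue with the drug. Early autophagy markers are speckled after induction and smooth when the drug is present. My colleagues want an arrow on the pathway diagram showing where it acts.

I am tempted to point at recruitment, but smooth fluorescence only tells me there are no bright clusters. The proteins might be piling up on membranes too dispersed to see. The arrow must wait for biochemistry.

I will reproduce the imaging conditions, homogenize cold without detergent, clear the debris, save some lysate and ultracentrifuge the rest. Then I will blot total, soluble and pellet samples for several early proteins, with membrane and soluble markers to verify separation. For each protein, I want pellet signal per unit of membrane marker, drug divided by vehicle. Separately, I will measure ATG8–PE at about 30 minutes on a 13% gel with 6 M urea, using an atg5 null as the negative control.

Depleted pellets with steady totals would put my arrow at recruitment or retention. Full pellets with less ATG8–PE would move it past binding, to lipidation or just before. If both survive, I will suspect assembly. I should also float the membranes, since aggregated protein could fill a pellet too.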